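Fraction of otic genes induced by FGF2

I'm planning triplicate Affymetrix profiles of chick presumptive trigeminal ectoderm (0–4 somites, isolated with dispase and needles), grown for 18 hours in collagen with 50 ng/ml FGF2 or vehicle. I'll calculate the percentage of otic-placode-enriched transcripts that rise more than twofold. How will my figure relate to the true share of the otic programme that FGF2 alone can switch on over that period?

The first consideration is whether trigeminal ectoderm can stand in for otic ectoderm. If it lacked competence, inducible genes would stay silent and the percentage would be far too low. At 0–4 somites, however, this tissue belongs to the preplacodal region, is not yet committed to a trigeminal fate, and can respond to FGF by expressing early otic markers such as Pax2. It is also the more informative test of sufficiency, because presumptive otic ectoderm has already begun receiving signals from adjacent mesoderm and hindbrain. Regional differences may affect individual genes, but a large distortion would require a broad loss of competence that is unlikely this early.

The second consideration is what a twofold rise captures. Arrays compress ratios near background, and any unresponsive cells dilute the signal. As a rough illustration, if half the explant responds, a threefold induction in those cells appears as only twofold. A gene going from nearly silent to strongly expressed will still pass, so the losses should mainly involve weak or modestly regulated transcripts. Otic-enriched genes already expressed in vehicle explants may also fail to rise, but FGF2 has not switched those on, so excluding them fits the question. Their number can be seen from the vehicle intensities.

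The figure should therefore be a reasonable, somewhat conservative estimate of the share that FGF2 can switch on in competent ectoderm within 18 hours, with the shortfall arising more from the cutoff and array sensitivity than from the trigeminal origin. Strong Pax2 induction would confirm that the explants responded, and recalculating at 1.5-fold would show how much the threshold matters. If the percentage remains low, the likeliest reading is that FGF2 alone induces only part of the otic programme in that time, although the remaining genes may still require FGF alongside other signals.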